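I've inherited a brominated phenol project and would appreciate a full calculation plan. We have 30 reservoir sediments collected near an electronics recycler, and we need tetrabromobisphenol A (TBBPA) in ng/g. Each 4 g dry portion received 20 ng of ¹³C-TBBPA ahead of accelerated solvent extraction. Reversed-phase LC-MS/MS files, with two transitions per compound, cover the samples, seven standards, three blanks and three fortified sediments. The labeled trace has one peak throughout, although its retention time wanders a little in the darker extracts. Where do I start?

Start by settling which area represents your compound. With 6'-OH-BDE 100, accelerated solvent extraction enhances conversion of the native and labeled forms into a slightly earlier-eluting OH-pentaBDE, and the two peaks must be added in each channel. You are measuring TBBPA, and its label gives one peak even after extraction. The conventional calculation is therefore appropriate.

1. Find the labeled peak in each injection and place the integration window around it. Sediment matrix can move retention times, so the label is a better guide than a fixed time.

2. Accept the native peak if it coelutes with the label and its confirmation ratio agrees with the standards within your laboratory's tolerance. Leave neighboring peaks out, since including them would inflate the result.

3. Calculate R = native area/labeled area for every standard, blank, fortified sediment and sample.

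4. Fit the seven standards to R = a × (native/labeled concentration ratio) + b. Check that they back-calculate acceptably and that the samples fall within their range.

5. Calculate C = [(R − b)/a] × M/W. Here M is 20 ng and W is 4 g, so multiply the bracketed term by 5 to obtain ng/g.

6. Inspect the three blanks for contamination, and flag samples that cannot be distinguished from them or that lie below your quantification limit.

7. For each fortified sediment, subtract the unfortified concentration and divide by the concentration added. This tests the accuracy of the label-corrected result.

8. Compare labeled areas in the extracts with those in standards at the same nominal concentration. A low value can reflect extraction loss or ion suppression, and either makes a nondetect less informative.

Report the 30 results with their quantification limits, blank levels and recoveries.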